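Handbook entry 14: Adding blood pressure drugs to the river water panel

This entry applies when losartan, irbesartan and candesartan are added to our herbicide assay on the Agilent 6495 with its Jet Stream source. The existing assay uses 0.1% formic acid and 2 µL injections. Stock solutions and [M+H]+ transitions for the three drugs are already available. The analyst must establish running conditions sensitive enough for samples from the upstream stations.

Electrospray signals arise from droplets of mobile phase, so the additive helps set their size. Although formic acid is customary for [M+H]+, most sartans can respond about ten times more strongly on this source with ammonium fluoride.

1. Substitute 1 mM ammonium fluoride for the acid and check both polarities. This substitution offers the main gain.
2. Use a 5 ng/mL standard, because concentrated standards may saturate and mask the improvement.
3. Run replicates under both conditions, with a thorough flush between them to prevent mixing. Use wide windows to catch shifted peaks.
4. Record mean fluoride area divided by mean formic acid area for each analyte. Support for the tenfold figure is narrow, and individual sartans may fall short.
5. Choose the additive that suits the sartans, since negative-mode phenoxy herbicides usually move by only tens of percent.
6. Find the concentration giving a signal-to-noise ratio of 10 on the weaker transition, because noise can rise too.
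7. Check spiked river extracts and retain labeled surrogates, since solvent standards cannot reveal matrix suppression.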